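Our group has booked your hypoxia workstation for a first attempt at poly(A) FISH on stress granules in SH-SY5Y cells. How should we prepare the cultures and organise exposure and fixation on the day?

Seed the cells two days ahead on poly-D-lysine or laminin-coated coverslips in 24-well plates, aiming for 60 to 70% confluence. SH-SY5Y cells lift easily, so pipette gently. I'd start with 0.5% oxygen for 2, 6 and 24 hours, using a separate plate for each. Include normoxic cells and a positive control of 0.5 mM arsenite for 45 minutes, since hypoxia alone may give few granules.

About an hour before exposure, rinse and switch all wells to pyruvate-free, high-glucose DMEM with glutamine and your usual serum. Sodium pyruvate, present in DMEM/F12 and many DMEM formulations, can prevent hypoxic granules. This may not hold for SH-SY5Y or long exposures, so restore 1 mM in a few wells throughout to check.

Equilibrate both media and PBS in the workstation overnight in vented flasks. On the day, confirm that oxygen is stable at 37 °C and 5% CO2, change to 0.5 ml equilibrated medium per well and start the clock. Give the controls matching fresh medium too. Starting the longest exposure the previous day lets you fix everything together.

Fix before the cells meet air, as reoxygenation can dissolve granules within 15 to 30 minutes. Bring in a sealed aliquot of RNase-free 4% PFA, agreeing fixative handling with us beforehand. Add it, seal the plate and transfer to a fume hood for 15 minutes. Otherwise, carry plates out in an airtight box and fix immediately on opening.

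Wash in RNase-free PBS, permeabilise in cold methanol for 10 minutes and store in 70% ethanol at 4 °C, where coverslips will keep for a week. Try your oligo(dT) probe on spare arsenite coverslips before the booking, so staining problems don't cost you the run.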